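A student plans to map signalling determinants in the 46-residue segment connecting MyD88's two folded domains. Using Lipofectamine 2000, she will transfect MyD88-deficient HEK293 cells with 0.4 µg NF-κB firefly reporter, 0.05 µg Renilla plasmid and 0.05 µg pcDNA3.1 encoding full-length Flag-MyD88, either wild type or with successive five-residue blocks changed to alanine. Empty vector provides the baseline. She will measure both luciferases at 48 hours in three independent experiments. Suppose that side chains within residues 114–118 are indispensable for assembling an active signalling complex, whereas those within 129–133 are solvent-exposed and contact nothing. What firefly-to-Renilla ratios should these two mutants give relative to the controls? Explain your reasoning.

The cells lack MyD88, so reporter activity above the empty-vector baseline depends on the transfected protein. Overexpressed wild-type MyD88 assembles without receptor stimulation, recruits IRAK kinases and activates NF-κB. It should therefore raise firefly luciferase strongly, with Renilla correcting for transfection efficiency and cell number.

Replacing residues 114–118 with alanine removes side chains required for an active complex. Both folded domains remain, but they cannot signal productively, and no endogenous MyD88 is available to compensate. Replacing residues 129–133 removes no contacts and preserves the length of the connecting segment, so assembly should proceed normally.

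Could the substitutions change the outcome by lowering protein abundance? For 114–118, reduced abundance would not alter the prediction, because that protein cannot signal anyway. For 129–133, a substantial loss would be needed, which is unlikely when the altered side chains are exposed, contact nothing and lie outside the folded domains. Both mutants also share the wild type's promoter and tag. An anti-Flag blot would help when assigning a cause to an unexplained inactive mutant, but there is no reason here to predict an expression defect.

The 114–118 mutant should give a low firefly-to-Renilla ratio, close to empty vector, while the 129–133 mutant should give a high ratio, close to wild type.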